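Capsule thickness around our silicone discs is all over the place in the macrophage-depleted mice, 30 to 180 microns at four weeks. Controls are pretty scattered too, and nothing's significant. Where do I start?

Start with how the capsules were sectioned and measured, because scatter in the controls suggests a problem shared by both groups. I'd check these in order:

1. Oblique cuts and inconsistent sampling can change apparent thickness severalfold. Remeasure existing slides blind at eight to ten fixed positions per face, excluding the rim and separating superficial from deep. Large differences between sections of one capsule point here, so recut perpendicular through the centre.

2. Implant conditions may vary. If whole capsules differ, plot thickness by surgeon, date, cage and disc batch, and look for haemosiderin or neutrophil clusters suggesting bleeding or infection. Use smooth, washed, fully cured discs in consistent pockets away from the incision, and separate fighting mice.

3. Depletion may be uneven or wearing off, although that wouldn't explain the controls. Stain adjacent sections for F4/80 or CD68. If the thick capsules are rich in macrophages, revisit dosing and confirm local depletion in satellite mice at days 7 and 14. Clodronate liposomes, for example, can clear the spleen yet barely reach an implant.

Analyse one mean per mouse, probably log transformed, and size the next cohort from the remeasured variance. If thickness stays noisy, add picrosirius red collagen area and alpha-SMA staining. At the next harvest, fix each disc within its surrounding tissue before bisecting, which keeps the capsule from collapsing.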